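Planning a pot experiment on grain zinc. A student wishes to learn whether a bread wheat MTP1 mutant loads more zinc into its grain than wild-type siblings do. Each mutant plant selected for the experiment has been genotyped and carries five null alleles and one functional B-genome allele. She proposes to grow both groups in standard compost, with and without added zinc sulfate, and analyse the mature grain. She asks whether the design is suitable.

Any design based on grain analysis assumes that the plants will set seed. That assumption can fail when wheat lacks every functional MTP1 allele. Zinc from ordinary compost then passes the stem nodes and sterilises both male and female organs, and obtaining grain calls for washed roots, sand and perlite, and feed with about 0.005 µM zinc.

The student's plants each retain one functional allele, which is sufficient for fertility in compost. Her design is therefore suitable, and she should proceed with it.

She should assign replicate pots of each genotype to both treatments, randomise their positions and water them alike. At maturity, she should harvest each pot separately, record yield, and dry and digest the grain for zinc measurement alongside blanks and a reference flour. The analysis should test genotype, treatment and their interaction, with the pot as the experimental unit. Both treatments are worth keeping, because extra grain zinc in such partial mutants may appear only when zinc is added. That expectation comes from one cultivar, and her sibling controls will show whether it holds in her material.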